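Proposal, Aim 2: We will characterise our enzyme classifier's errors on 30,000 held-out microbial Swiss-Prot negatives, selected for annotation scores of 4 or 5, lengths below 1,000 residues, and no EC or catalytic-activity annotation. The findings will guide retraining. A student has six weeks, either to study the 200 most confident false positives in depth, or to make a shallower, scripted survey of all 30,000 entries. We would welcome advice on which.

Review: Both options start from a class whose members were never shown to belong to it. They just weren't marked as anything else. Such a class usually contains misfiled positives, and inspecting only a detector's strongest hits can't reveal how common these are, since the detector itself chose the sample.

Here the misfiled cases are enzymes, which tend to inflate the error rate. The top 200 may be rich in them. Treat those as errors, and retraining will teach the model to miss enzymes. Recognise them as enzymes, and you may wrongly excuse all its other calls.

I recommend the survey, designed around the fact that highly annotated proteins lacking EC and catalytic-activity annotations aren't necessarily nonenzymes. As a rough guide, resting on annotations and not assays, expect between one in twenty and one in six to have other evidence of catalysis.

The student should retrieve names, families, catalytic Gene Ontology terms, qualifiers and cautions from the newest release, without seeing predictions. The script should catch inhibitors, pseudoenzymes and noncatalytic subunits first, then assign enzyme, likely enzyme, uncertain or supported nonenzyme. Allow time to read examples of each and refine the rules. Finally, report size, mean probability and fraction flagged by grade, and take the calls on supported nonenzymes as the probable model errors.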